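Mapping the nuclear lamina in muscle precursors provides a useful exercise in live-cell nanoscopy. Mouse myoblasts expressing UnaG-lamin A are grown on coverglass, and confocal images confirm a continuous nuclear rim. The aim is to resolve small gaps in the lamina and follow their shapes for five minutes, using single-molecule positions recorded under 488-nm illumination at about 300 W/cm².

Most beginners first try well-oxygenated medium, reasoning that both respiration and photo-oxidative blinking require it. However, dim, short events go undetected, and sustained illumination can arrest cellular motion. Oxygen scavenging preserves blinking, slows off-switching roughly fivefold and raises photon yield. Combined with bilirubin, it also limits photodamage. Buffer phenol-red-free, high-glucose DMEM at pH 8 with 75 mM HEPES, include 2% w/v glucose, and finish immediately before use with 400 µg/mL catalase, 560 µg/mL glucose oxidase and 0.3–1 µM bilirubin. Because tolerance is known only for Cos7, track myoblast viability and internal movement for several hours.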